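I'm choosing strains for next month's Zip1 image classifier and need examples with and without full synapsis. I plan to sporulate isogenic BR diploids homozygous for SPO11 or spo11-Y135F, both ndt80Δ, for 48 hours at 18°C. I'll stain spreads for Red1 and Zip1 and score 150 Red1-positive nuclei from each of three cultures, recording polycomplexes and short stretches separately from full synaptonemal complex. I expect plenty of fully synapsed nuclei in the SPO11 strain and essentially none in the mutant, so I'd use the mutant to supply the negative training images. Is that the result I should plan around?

Can the mutant start synapsis in the normal way? Y135F removes the catalytic tyrosine of Spo11, so programmed breaks should be absent. In budding yeast, normal synapsis depends on the recombination that follows those breaks. Both alleles are mutant, so no active copy remains.

Where does its Zip1 go instead? It is still made. I expect it in centromeric foci, polycomplexes and occasional short stretches. Those could be mistaken for synapsis, but you are scoring them separately. They should make useful difficult negatives.

Could the cold or the long incubation let those stretches become full complexes? This is my least certain point, since Zip1 can assemble by itself and extra time might help it. But aggregation is a long way from continuous assembly along every chromosome. I know of no firm reason to expect that at 18°C, and your scoring would reveal exceptions.

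Could the positive nuclei be missed? BR meiosis is slow and asynchronous, and cold slows it further. Some cells may still be early at 48 hours. However, ndt80Δ holds those that reach pachytene, so synapsed nuclei should accumulate instead of passing through. Selecting Red1-positive nuclei removes cells that never entered meiosis. It also does so without using Zip1, so it should not strongly favour the outcome being scored. Three cultures and 450 nuclei per strain are ample to show a large difference.

Yes, I would plan around plenty of full synapsis in SPO11 and essentially none in spo11-Y135F. I am reasonably confident of that contrast, though less so of the exact positive yield. Go ahead with the mutant as your source of negative images.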